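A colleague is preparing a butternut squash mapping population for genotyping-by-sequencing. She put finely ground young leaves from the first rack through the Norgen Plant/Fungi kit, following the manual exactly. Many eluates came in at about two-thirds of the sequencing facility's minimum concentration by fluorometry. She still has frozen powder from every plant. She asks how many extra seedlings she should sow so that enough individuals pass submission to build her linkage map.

Before sowing more, she should re-extract with the ten-minute lysis at about 25°C instead of 65°C. Her failure rate may reflect the heating, which possibly frees mucilage that impairs silica binding in this CTAB kit. Unheated squash preps can yield around three times as much, enough to clear her threshold, and are suitable for genotyping-by-sequencing. Because independent confirmation is lacking, she should first compare both temperatures on equal portions of about ten powders. She can then re-extract the rest, measure each eluate, and base any sowing on the shortfall that remains.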